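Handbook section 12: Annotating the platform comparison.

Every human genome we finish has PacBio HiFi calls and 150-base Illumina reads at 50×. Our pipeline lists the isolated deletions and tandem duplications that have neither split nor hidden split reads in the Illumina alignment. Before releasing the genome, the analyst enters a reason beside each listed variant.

1. Assemble and verify the variant allele from long reads, because consensus mistakes masquerade as novel, badly sequenced junctions.
2. Calculate what proportion of its 150-base breakpoint-spanning windows prefer the variant-edited reference to the original. Absent support cannot reveal this, and most unsupported duplications are distinctive.
3. Remap Illumina reads to the allele and count exact matches across breakpoints, because ordinary depth includes erroneous reads.
4. Enter "uninformative junction" for proportions under 0.3. Enter "probably poorly sequenced" for 0.5 upward with fewer than five exact reads. Review the remainder, since alignment can also fail.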